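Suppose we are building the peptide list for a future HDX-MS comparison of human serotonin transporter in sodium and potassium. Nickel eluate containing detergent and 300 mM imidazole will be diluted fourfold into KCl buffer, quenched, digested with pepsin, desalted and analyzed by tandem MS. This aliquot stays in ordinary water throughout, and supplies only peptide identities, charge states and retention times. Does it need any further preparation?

Start from how an uptake value arises. For each peptide, uptake is the labeled centroid mass minus the unlabeled mass:

D = m(labeled) − m(unlabeled).

Let b be the extra uptake associated with material carried over from purification. An ion comparison then gives:

measured difference = [D(K) − D(Na)] + [b(K) − b(Na)],

where D(K) and D(Na) refer to clean protein. The second bracket vanishes only when the two effects are equal, which equal concentrations do not guarantee. For detergent-solubilized serotonin transporter samples containing imidazole, b(K) is positive in several regions and b(Na) is near zero. That is why protein destined for labeling is dialyzed into each ion buffer first.

Now apply this to our aliquot. It never meets heavy water, so D and b are both zero, however flexible the protein becomes. Each peptide has the mass set by its composition, and its identity comes from its fragments. The usual desalting step washes away salt and imidazole ahead of the separation.

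There is no uptake here to distort. Dilute the eluate as planned and build the peptide list.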